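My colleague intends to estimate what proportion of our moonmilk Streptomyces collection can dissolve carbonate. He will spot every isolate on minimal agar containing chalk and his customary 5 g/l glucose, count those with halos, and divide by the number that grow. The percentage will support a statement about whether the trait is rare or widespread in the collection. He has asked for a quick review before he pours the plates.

This recipe could make a common trait look unusual. Glucose inhibits clearing by many moonmilk Streptomyces on minimal agar, so his estimate could be around a third of the sugar-free figure. Its ability to promote clearing in some strains on dilute nutrient agar is no reason to rely on it here. He should base the survey on minimal agar with 2 g/l CaCO₃ and no added sugar, scored after 4 weeks at 28°C. Since a few strains require glucose, I recommend keeping his original plate as a supplement and counting isolates that clear either.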